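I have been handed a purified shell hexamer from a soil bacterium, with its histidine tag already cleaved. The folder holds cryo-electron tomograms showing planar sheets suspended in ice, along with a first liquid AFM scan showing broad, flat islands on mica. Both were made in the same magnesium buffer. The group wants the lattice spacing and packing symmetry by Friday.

A hasty result would get the spacing wrong by taking it from a single scan stretched by drift, so I need a calibrated scanner and images in both slow-scan directions.

Does the preparation need changing too? Untagged protein held on mica with magnesium can be pulled flat, hiding any curvature. If I were asking about the unknown shape of a sheet, I would request uncleaved protein and let its histidine tag act as a flexible tether, at about pH 6.5 without divalent cations.

But the tomograms show that these sheets are already planar in this buffer, with no support touching them. There is no bend for the mica to conceal, and the group only wants the packing. Firm, direct adsorption suits that purpose because it holds the hexamers still enough to resolve.

I will keep the present sample and buffer, scan well-ordered areas at low force, and read the symmetry and lattice constant from each image's Fourier transform. Once upward and downward scans agree, I will report the spacing and its spread across islands.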